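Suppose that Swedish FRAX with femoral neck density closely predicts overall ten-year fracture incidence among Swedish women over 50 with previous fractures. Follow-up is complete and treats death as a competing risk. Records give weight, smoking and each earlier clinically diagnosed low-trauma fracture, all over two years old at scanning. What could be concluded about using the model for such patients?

Model answer. Deaths might seem to distort the comparison, but the analysis already allows for them.

However, the agreement is an average across different histories, and averaging can dilute or cancel departures. A neuron firing at two opposite phases of a stimulus likewise gets an average locking score near zero. Here, many well-predicted single fractures could conceal underestimation after vertebral or multiple fractures. Only overall calibration is shown.

Canadian FRAX with density has this fault. Its major osteoporotic fracture probability needs multiplying by 1.3 after a clinical vertebral fracture or at least two fractures, and its hip probability by 1.7 after at least two, while a lone hip fracture stays unadjusted. For Sweden this is only a suspicion. Divide observed incidence by mean prediction within each history group in a random two-thirds of the cohort. Keep ratios whose confidence intervals exclude one, and test them in the remaining third.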